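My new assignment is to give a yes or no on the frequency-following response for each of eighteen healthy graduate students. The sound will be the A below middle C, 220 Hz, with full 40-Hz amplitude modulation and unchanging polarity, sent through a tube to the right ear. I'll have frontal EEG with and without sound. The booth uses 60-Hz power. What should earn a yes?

I need 260 Hz as well as 220. On the little evidence available for this stimulus, an occasional healthy person passes only at that upper sideband, and I'd miss them by checking just the carrier. The lower sideband, 180 Hz, sits on a mains harmonic, so it's out. Two targets invite more false alarms, so I'll test the joint rule on separate, matched silent epochs and stiffen it if needed. I'll also clamp the tube and reject lingering peaks as possible leakage. Either frequency clearing those checks earns a yes, and I'll note which.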